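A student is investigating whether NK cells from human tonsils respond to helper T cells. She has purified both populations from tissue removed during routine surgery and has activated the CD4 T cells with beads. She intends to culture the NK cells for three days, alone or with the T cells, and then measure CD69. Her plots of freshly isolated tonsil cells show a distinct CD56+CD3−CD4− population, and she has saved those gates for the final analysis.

1. The gates were drawn on fresh cells, but will be applied after three days beside activated T cells. Why does that matter?

During co-culture, NK cells can receive CD3 from their neighbours and become weakly CD4-positive. Her gates would reject genuine NK cells specifically in mixed wells. Since contact also activates them, she would probably underestimate the response.

2. How should she recognise her NK cells instead?

She should dye them before mixing. After a purity check, she applies 5 µM CFSE for 10–15 minutes at room temperature, quenches, washes, and splits the batch between conditions. She harvests with EDTA and analyses live CFSE-positive singlets, keeping CD3-positive and CD4-dim cells. CD56 alone is insufficient because some T cells express it.

3. How can she tell whether this affects tonsil cells?

The evidence is too narrow to assume so. She should inspect dye-positive, CD3-positive events for single-cell scatter, NK markers and far less CD4 than the T cells have. She should then report, for every donor, the proportion of labelled cells falling outside her saved gates.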